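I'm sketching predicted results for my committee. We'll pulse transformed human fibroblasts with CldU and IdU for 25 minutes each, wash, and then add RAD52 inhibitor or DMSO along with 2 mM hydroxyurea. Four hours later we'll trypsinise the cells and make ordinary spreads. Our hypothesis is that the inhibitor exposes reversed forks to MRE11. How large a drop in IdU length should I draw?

You needn't worry about the drug reducing label incorporation, since it goes in after both pulses.

Your sketch does assume that less material means less length. That fails for anything built in two layers, because stripping one away leaves the other spanning the same distance. At a reversed fork the layers are the two nascent strands, and both contain IdU. Under RAD52 inhibition one apparently escapes degradation, probably because the remaining flap isn't cut off. So draw little or no drop for ordinary spreads, even if your hypothesis is right. Your committee could easily take that for a refutation.

To see the degradation, you need to digest the surviving strand with S1 nuclease before spreading. Replace trypsinisation with 5–10 minutes of permeabilisation in 0.5% Triton X-100 buffer on the plate. Wash, incubate for 30 minutes at 37°C with 20 U/mL S1 or its buffer alone, wash again and scrape. Add a parallel set given 50 µM mirin with the hydroxyurea.

Then draw a second panel for the digested samples, with inhibitor below DMSO and mirin bringing it back up. Leave the size of that drop open, because the fibre evidence is too slim to predict it.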